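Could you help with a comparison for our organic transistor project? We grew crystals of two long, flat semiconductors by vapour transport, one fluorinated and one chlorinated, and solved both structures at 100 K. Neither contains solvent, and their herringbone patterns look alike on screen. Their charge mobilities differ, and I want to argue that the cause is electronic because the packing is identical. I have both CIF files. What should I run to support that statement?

Above all, establish that the match covers the whole crystal. Run XPac on the common core and inspect whether its 3-D construct contains every molecule, since alternate molecules alone can earn that label.

Next, run Mercury's Crystal Packing Similarity with 30 molecules, allowing molecular differences and tolerances of 20% and 20°. With semiconductors this long, the default 15 may all occupy one double layer and conceal different stacking. View the cluster and enlarge it until it reaches beyond that layer.

Claim identical packing only if both matches are complete. Otherwise, describe the shared portion and how the rest differs.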